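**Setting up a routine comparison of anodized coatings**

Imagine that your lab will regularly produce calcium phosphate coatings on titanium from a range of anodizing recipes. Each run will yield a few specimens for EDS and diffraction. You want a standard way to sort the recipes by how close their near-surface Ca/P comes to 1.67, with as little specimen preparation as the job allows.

**What can go wrong:** Sorting uncut specimens can eliminate a mostly hydroxyapatite recipe, because face-on ratios can run several tenths above cross-section ratios. This happens at 12 kV with grade 4 titanium and orange-juice electrolytes. With other systems, treat it as something to check for.

**What to do:** Sort on polished sections. Finish face-on EDS and thin-film XRD before cutting, then make three line scans per coating at 12 kV and 5,000–10,000×. Calculate atomic Ca/P over the outer 2 µm at three points per micrometer. For coatings around 1 µm thick, use the outer 0.5 µm at ten points per micrometer. Log both views, and rely on XRD for whether hydroxyapatite is there.

**When preparation can be reduced:** With calibration verified on flat hydroxyapatite, compare several areas in both views at one voltage. Include the face-on favorite and every recipe you would reject as too high, since one coating cannot vouch for another. This reveals a mismatch without identifying its cause. Return to face-on EDS for recipes that agree within scatter, and continue sectioning the rest.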